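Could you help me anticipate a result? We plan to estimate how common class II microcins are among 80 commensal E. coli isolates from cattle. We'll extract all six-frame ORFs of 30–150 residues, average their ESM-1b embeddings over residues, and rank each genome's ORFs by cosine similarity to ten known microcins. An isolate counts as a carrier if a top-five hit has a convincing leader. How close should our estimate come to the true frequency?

Your count depends on a score that compares the directions of vectors and ignores their lengths. Whenever a score omits something that distinguishes a rare target, unrelated items can rank above it, and a bigger collection offers more of them.

Here each microcin competes with tens of thousands of ORFs for five places. Cosine can leave a real one off the list for every query, possibly because length helps identify the family, though that explanation is untested. Your leader check removes false hits but cannot restore missing ones. The estimate could therefore be much too low, making a common trait look rare.

Rank by Manhattan distance on the unnormalized vectors: sum the absolute differences across coordinates and put the smallest totals first. Euclidean distance does about as well, provided you don't scale the vectors to unit length, which reproduces the cosine order.

Results from other labs are mixed, so check this before the survey. Take complete genomes with known microcins, exclude self-matches, and see whether the other family members bring each one into the top five. Score an isolate as "not detected" only once your exact pipeline passes, and rerun any empty cosine search before it enters the tally.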